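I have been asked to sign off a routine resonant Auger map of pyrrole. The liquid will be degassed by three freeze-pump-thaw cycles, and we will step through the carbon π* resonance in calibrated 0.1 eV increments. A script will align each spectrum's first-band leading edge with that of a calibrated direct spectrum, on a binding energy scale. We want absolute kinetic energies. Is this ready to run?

The alignment assumes that an edge means the same thing in two differently produced spectra. But an apparent edge is just where intensity becomes noticeable. Drain the first component of a cluster, and the edge moves without any level having moved at all.

On resonance, the nuclei have time to shift before the electron leaves, and the ion ends up with a different mixture of vibrations. If the origin weakens, our script will take higher levels for the onset and push them to where the origin belongs. Kinetic energies will come out too high, by an amount that changes across the resonance. The map would acquire bends that look like physics.

The script therefore needs changing. It should lock onto the band with the least altered envelope, since sharpness in the direct spectrum guarantees nothing here. I'll superimpose each isolated participator band on its direct version, at equal resolution and at every step. The second band's peak near 9.2 eV is my first candidate, though the evidence for it is only qualitative. Whichever peak holds up gets the binding energy of its direct counterpart, BE_ref, and I mustn't substitute an adiabatic value unless the two coincide. Each axis then has (hν − BE_ref) minus the measured peak position added to it.

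I'll also have the script plot that correction against photon energy, with the analyser settings fixed. If it traces the absorption profile, I'll suspect the reference and go back to the overlays.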